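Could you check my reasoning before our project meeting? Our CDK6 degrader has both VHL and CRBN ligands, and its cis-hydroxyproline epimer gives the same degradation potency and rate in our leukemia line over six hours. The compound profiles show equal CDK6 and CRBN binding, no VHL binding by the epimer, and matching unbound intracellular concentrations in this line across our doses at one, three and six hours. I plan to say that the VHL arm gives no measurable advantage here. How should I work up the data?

Overlapping curves arise either when an arm adds little or when something compensates for its loss. With dual recruiters, the usual worry is that the epimer reaches a higher level inside cells and gets more out of CRBN. When exposure is unknown, that possibility calls for testing the parent in cells with and without VHL.

Your profiles show matching unbound concentrations in the relevant line, over the doses and times you used. The epimer therefore has no exposure advantage, and its remaining binding interactions match too. You can go ahead with the direct comparison.

1. Normalize CDK6 to the vehicle control at each time, keeping independent experiments separate so that you can estimate uncertainty.

2. Fit each compound's dose response at a common time point. Record the concentration giving half-maximal degradation and the greatest depletion reached.

3. Describe each time course with F(t) = 1 − Dmax × (1 − exp(−λt)), where F is the fraction of CDK6 left. Graph the rate constant λ against concentration and estimate its plateau, setting aside high doses where degradation falls off.

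4. Express potency and plateau rate as epimer-to-parent ratios with confidence intervals. Narrow intervals around one support your statement, while wide ones call for more replicates.

5. Put the binding and intracellular concentration data on the same slide as the curves, so the team can see that the pair is well matched.

You can then say that VHL recruitment provides no detectable gain in CDK6 degradation in this line over six hours. Keep the claim about added benefit, since VHL might still support degradation if CRBN were lost, and other lines may have a different balance of ligases. You do not need new cell lines or further uptake experiments for the statement you are making.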